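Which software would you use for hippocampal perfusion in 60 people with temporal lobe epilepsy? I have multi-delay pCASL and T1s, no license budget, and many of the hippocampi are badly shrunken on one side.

I'd use FSL's oxford_asl (BASIL) for perfusion and HippUnfold for the hippocampal masks, both free for academic use. BASIL fits flow and transit time from your multi-delay data and includes partial volume correction, which matters because a shrunken hippocampus can look hypoperfused simply from mixing with CSF and white matter.

1. Run fsl_anat and HippUnfold on each T1. Inspect every mask, especially on the atrophic side, and remove any choroid plexus, whose high signal can hide hypoperfusion.
2. Check that the tissue maps count the hippocampus as gray matter. FAST can misclassify it, so supply corrected fractions where needed.
3. Run oxford_asl with your labeling duration and delays, motion correction (`--mc`) and partial volume correction (`--pvcorr`). Keep the arterial component on, since large vessels run alongside the hippocampus, and correct distortion if you have field maps or reversed phase-encoding images.
4. Calibrate with M0 if you have it. I'd use a ventricular CSF reference, because voxelwise M0 is contaminated by the enlarged temporal horn. Without M0, report flow relative to a reference region.
5. Extract whole-hippocampus means in native ASL space, weighted by each voxel's hippocampal fraction. Typical 3 to 4 mm voxels won't resolve subfields.
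6. Report corrected and uncorrected flow, plus an asymmetry index (ipsilateral minus contralateral, divided by their mean). Check whether the asymmetry survives adjustment for volume asymmetry, remembering that real hypoperfusion and atrophy often go together.

BASIL's correction assumes CSF has no difference signal, but some labeled water reaches it and could inflate corrected flow on the shrunken side. How much this matters in the hippocampus is uncertain, so check whether the asymmetry changes when you run a local regression at each delay on gray and white fractions, with and without a CSF column.

If HippUnfold struggles, try FreeSurfer or HippoDeep, then edit the remaining failures by hand. ASLPrep is a good alternative pipeline if your data are in BIDS and you want automated reports, while ExploreASL is attractive for multisite data. With either, I'd still use dedicated hippocampal masks.

Pilot everything on five patients, including your most atrophic, before fixing the settings for all 60. Also collect the time since each person's last seizure, since a recent one can shift perfusion in either direction.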